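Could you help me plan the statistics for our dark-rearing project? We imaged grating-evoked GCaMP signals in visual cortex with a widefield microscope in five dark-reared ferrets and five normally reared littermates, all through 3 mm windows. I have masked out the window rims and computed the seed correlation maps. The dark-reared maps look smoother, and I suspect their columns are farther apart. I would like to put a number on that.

Any masked correlation map has a best-fitting wavelet, including a map with no columns, where the mask's edge can produce a realistic spacing. Your smoother maps could reflect either wider columns or widespread activation, so I would proceed as follows.

Start by plotting correlation against distance in broadly filtered data, looking for a trough followed by a second peak. Next, obtain each ferret's mean Morlet wavelength across a grid of seeds.

Most importantly, send a uniform map through that same ferret's mask with identical settings. If mean subtraction would zero it, use a steady decay plus matched noise. Run a paired test of measured against uniform values separately for each rearing condition, and show both alongside the difference and its confidence interval. Also confirm that plainly modular littermate maps keep their spacing under the dark-reared masks.

You can claim wider columns only if both conditions have recurring patches and separate from their uniform values. Otherwise, report that spacing could not be established for the failing group's evoked activity, without claiming that columns are absent.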